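## The survival benefit can repeat while the Gompertz split changes

In genetically diverse female mice, a treatment's survival benefit over untreated controls can divide very differently between Gompertz slope and baseline hazard from one cohort to another. This happens between cohorts that differ in chow, housing and feeding schedule, even when one split is highly significant and the hazard ratios agree.

Midlife rapamycin can nearly double the fitted mortality doubling time (a flatter slope) and more than triple the fitted baseline in one cohort, yet change neither significantly in another. In both, it lowers overall hazard by about a quarter. Early caloric restriction roughly halves hazard, but can give a steeper slope and lower baseline in one cohort and change neither significantly in another.

The usual reading is that a flatter slope means slower aging, while a lower baseline means better survival at an unchanged aging rate. Applied to one cohort, this can give a treatment a label that the next cohort does not support.

## Fitting artifact or real difference in timing?

The two fitted parameters trade off: for a given benefit, a higher baseline forces a flatter slope. This could explain the disagreement, but that is unproven. Alternatively, each fit could be right, with treatments acting at different ages under different feeding and housing conditions.

## What to report from one cohort

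By default, leave the treatment unclassified. A workable approach is to lead with Kaplan–Meier curves and the Cox hazard ratio, although that ratio averages over age and does not tell you whether aging slowed.

Before reporting a split, we suggest fitting from treatment onset and plotting each arm's age-binned log hazard against its Gompertz line. Refit with entry delayed past the first 5–10% of deaths, then separately with survivors censored at the age when 90–95% have died. If the fit is poor or the slope effect shifts enough to change your reading, report survival curves and age-specific hazard ratios instead. Otherwise, report both parameters with intervals for this cohort only, since stability does not establish replication.

## When to classify a treatment

Whether splits repeat under identical protocols, or in other animals and treatments, is unproven, so use the same caution there. Compare slope and baseline effects directly between independent cohorts, using the same starting age, rather than comparing their P values. Two cohorts can expose a disagreement, but how many suffice to confirm a split is unproven. Classify the treatment only when the split recurs, and only for the conditions in which it does. Until then, claim the survival benefit and leave the aging rate open.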